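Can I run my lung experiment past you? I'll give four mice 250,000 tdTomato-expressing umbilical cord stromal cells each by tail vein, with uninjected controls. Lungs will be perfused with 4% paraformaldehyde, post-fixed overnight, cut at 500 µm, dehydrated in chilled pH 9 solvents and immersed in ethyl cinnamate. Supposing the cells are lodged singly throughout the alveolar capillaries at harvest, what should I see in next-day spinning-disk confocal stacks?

Let's suppose we get beautifully transparent lungs, blank controls and almost no cells. Could we simply have missed them? With 250,000 cells in roughly 500 mm³ of lung, we expect around 500 per mm³ before shrinkage. A stack 600 µm square and 200 µm deep should contain a few dozen, so sampling would not explain empty fields.

Working backwards, we reach dehydration and clearing. Uninjected lungs cannot test this step, because they look the same whether tdTomato survives or not. Its fluorescence requires an intact protein fold around the chromophore. Overnight fixation costs some signal, and replacing water with organic solvent can cost much more. Cold and pH 9 help, and ethyl cinnamate is gentler than many clearing agents, but none of this prevents water removal. The alcohol matters too: methanol and ethanol are generally harsher than 1-propanol or tert-butanol, which can preserve useful signal. In a porous 500 µm slice, every cell is exposed almost immediately.

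How much loss could we tolerate? A very bright cell might survive a tenfold drop, but we are looking for isolated cells against autofluorescent fixed lung, with elastin and residual blood. Pinhole crosstalk in a thick specimen adds further haze on a spinning disk. We have no solvent-stable label to fall back on, so substantial quenching could plausibly use up our margin.

I would plan for faint or missing tdTomato cells against visible alveolar autofluorescence, with fewer detected than are really present, although the severity depends on the solvent and expression level. Before committing the lungs, we should image one injected slice in PBS, clear it, and revisit the same cells the next day. If they fade, we can use aqueous clearing such as CUBIC, or permeabilize and stain with a far-red anti-RFP nanobody before dehydration. Empty stacks alone would not show that the cells were absent.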